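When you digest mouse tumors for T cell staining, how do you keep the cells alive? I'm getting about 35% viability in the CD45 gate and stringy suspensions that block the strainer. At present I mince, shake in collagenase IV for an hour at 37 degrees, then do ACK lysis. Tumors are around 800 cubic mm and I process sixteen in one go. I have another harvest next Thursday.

I'd add DNase I, shorten the digest and work in smaller batches. The strings are DNA from dead cells, probably coming from necrotic cores, with further losses while sixteen tumors wait their turn.

For Thursday:

- Take four mice at a time, mixing treatment groups across batches, and recruit a second person if you can. Hold tumors in RPMI with 2% serum on ice.
- Trim away obvious necrosis and weigh out 200 to 300 mg, sampling each tumor consistently. Cut it into 1 to 2 mm pieces with sharp blades, keeping it wet.
- Digest in 5 mL of the same medium with 1 mg/mL collagenase IV and 100 µg/mL DNase I for 30 minutes at 37 degrees, shaking gently. Leave out EDTA here, because both enzymes need divalent cations.
- Stop with cold PBS containing 2% serum and 2 mM EDTA. Pass through a wetted 70 µm strainer and spin at 350 g for five minutes.
- Skip ACK unless the pellet is very red. If you need it, use one minute and dilute promptly with plenty of buffer.
- Stain with fixable viability dye in protein-free PBS, then Fc block and add antibodies, keeping everything cold.

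Try a spare tumor beforehand if possible, comparing your old digest, the new one and simple mashing through a strainer. Poor viability in all three points to the tissue itself, in which case harvest future cohorts at 300 to 500 cubic mm. A spleen put through the same digest is another useful check, since it should stay above roughly 80% viable. On the day, a decline from first sample to last implicates waiting time.

Look at viability within the CD3 gate too, because dying neutrophils can drag down the CD45 figure while T cells are fine. If the preps remain dirty, a 40/80% Percoll gradient or CD45 beads will help. Both lose cells, so take an aliquot with counting beads first if you need cells per gram.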